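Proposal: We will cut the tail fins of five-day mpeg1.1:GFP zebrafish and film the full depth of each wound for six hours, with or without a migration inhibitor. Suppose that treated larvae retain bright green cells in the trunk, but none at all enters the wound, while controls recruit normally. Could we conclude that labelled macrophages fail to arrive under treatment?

Review: One reporter stands for one cell type here, which invites trouble when other types share it and their behaviour is credited to the target. This reporter is shared. Larval metaphocytes, dendritic-like cells, NK-like cells and neutrophils express mpeg1.1, which is why bulk profiles of green cells need separate evidence of identity.

Such cells can only add to a count, however, and your supposed count is zero. If no green cell of any kind arrives, no green macrophage arrives. The bright trunk cells also show that the reporter remains visible.

The conclusion would stand as worded. Use the existing line, image both groups identically, and report that labelled macrophages did not reach treated wounds within six hours.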